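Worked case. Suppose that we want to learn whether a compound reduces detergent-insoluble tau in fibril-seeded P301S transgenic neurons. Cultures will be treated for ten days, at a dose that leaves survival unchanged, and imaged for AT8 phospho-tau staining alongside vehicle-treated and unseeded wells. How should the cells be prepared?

Cell death might mimic clearance, but this dose does not affect survival. A subtler issue is that isolating a resistant fraction discards whatever is weakly held, making it look absent. Extraction can thus hide early tau pathology and make affected neurons appear healthy. Evidence varies between labs, so studies using neighbours as functional controls should check for this.

That error requires the discarded material to matter to the question. Here the endpoint is insoluble tau itself, and no cell is being declared healthy. Removing the soluble pool is exactly what the measurement requires.

Use the standard preparation. Extract all wells with the same detergent for the same time, fix in 4% paraformaldehyde and stain. Image with identical settings, and compare retained signal per neuron between compound and vehicle.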